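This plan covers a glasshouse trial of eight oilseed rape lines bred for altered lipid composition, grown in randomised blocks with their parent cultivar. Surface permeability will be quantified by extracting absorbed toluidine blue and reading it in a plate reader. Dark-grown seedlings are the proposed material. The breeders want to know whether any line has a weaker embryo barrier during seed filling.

We will add dissected, fully expanded, immature embryos as the primary material. Seedlings can mislead in Arabidopsis, where at least one cutin-biosynthesis mutant leaks after germination although its embryos stain roughly like wild type. Agreement between stages has not been established for these rape lines, so both will be measured.

A pilot will identify when parental embryos exclude dye. We will compare uninjured embryos at that stage, with a leaky control, and retest negative lines with longer staining. Lines will be flagged only when embryo uptake exceeds the stage-matched parent's.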